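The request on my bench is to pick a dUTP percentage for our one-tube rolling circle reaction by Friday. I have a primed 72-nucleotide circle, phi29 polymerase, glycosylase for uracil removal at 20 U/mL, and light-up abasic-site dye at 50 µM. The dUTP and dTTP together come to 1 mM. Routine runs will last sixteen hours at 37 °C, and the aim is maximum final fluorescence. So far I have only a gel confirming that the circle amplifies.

The natural move is to screen for an hour and keep the brightest mix, but that rewards the fastest starter, which will probably lose overnight. Heavy dUTP substitution stays in front for approximately 100 minutes. Given many hours, substitution below about 2% tends to overtake it, perhaps because well-separated dyes escape mutual quenching.

My screen therefore has to last sixteen hours. Tonight I will load 0, 0.5, 1, 2, 10 and 100% dUTP, making up the 1 mM with dTTP, and log fluorescence until morning. My bet is near 1%. Even the dye supply argues against very high values, since 5% of a fully consumed pool already matches my 50 µM.

Tomorrow I will correct against the 0% trace, rank the sixteen-hour values, and note which curves have flattened and which are still rising. The next night goes to replicating the leader and its neighbors, unless 0.5% leads and I need lower points first. The 1% estimate has little breadth of evidence behind it, so Friday's answer will rest on this circle's own curves.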